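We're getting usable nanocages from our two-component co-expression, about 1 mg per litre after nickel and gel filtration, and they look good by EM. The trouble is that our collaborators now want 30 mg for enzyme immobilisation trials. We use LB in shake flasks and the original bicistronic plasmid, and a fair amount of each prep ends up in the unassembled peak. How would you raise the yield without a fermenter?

I'd switch to a rich autoinduction medium and correct the subunit ratio. Terrific Broth-based autoinduction often gives three to five times the biomass of LB, which could bring 30 mg within 6 to 10 litres. Use baffled flasks no more than a fifth full, growing for about four hours at 37 °C and then 20 to 24 hours at 20 °C.

First run the unassembled peak on a gel:

- If it's mostly the tagged component, its partner is limiting, which is my bet. Strengthen the partner's ribosome binding site or put its gene first. Moving the tag to the scarcer component also helps, provided it stays exposed.
- If both are present, assembly is probably incomplete or reversing. Concentrate the peak, leave it overnight at about 150 and 500 mM salt, and rerun it.
- If the partner turns up in the lysis pellet instead, lower the expression temperature to 16 to 18 °C.

Compare conditions in 50 mL cultures by assembled peak area. Also check the nickel flow-through, since cages enter resin pores poorly and may need more resin and longer batch binding.

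If co-expression stays unbalanced and each component is soluble alone, purify them separately and mix at the designed ratio. Keep those unassembled fractions, as adding the missing partner may turn them into cages.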